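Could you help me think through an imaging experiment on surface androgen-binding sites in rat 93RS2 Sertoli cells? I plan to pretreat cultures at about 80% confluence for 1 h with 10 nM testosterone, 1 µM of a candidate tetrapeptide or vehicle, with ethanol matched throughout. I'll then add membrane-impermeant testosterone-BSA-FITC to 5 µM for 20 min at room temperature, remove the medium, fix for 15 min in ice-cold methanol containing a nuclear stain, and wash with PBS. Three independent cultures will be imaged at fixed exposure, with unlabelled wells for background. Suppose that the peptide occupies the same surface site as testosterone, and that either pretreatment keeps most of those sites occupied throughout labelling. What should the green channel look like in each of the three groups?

Let's follow the probe. We add it to living cells, where albumin keeps the testosterone outside, and 20 minutes at room temperature allows only limited endocytosis. Binding should therefore mostly report the surface sites left free after pretreatment. The probe is in 500-fold excess over testosterone, but we have assumed that both competitors keep most sites occupied throughout.

Could the albumin or fluorescein stick by itself? Some will, and unlabelled wells only show us autofluorescence. To hide competition, though, that sticking would have to supply most of the signal, and albumin is generally a low-binding carrier on intact cells. Neither 10 nM testosterone nor 1 µM of a tetrapeptide is likely to change general protein adsorption, so we expect a similar floor in all groups. A BSA-FITC well would measure it, but carrier binding would not explain a signal that testosterone removes.

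Now we come to the methanol, which also permeabilises cells, extracts lipids and precipitates protein. Could it release bound probe or deposit unbound probe? It would extract a free steroid, but our label is on a protein that gets fixed along with its neighbours. Unbound conjugate in the residual medium could leave haze or specks, although much of it should leave with the fixative and washes, and it would not favour any group. A quick cold PBS rinse before fixing is a cheap way to minimise that. The final PBS also returns fluorescein to a pH at which it is bright.

So we expect vehicle-pretreated cells to show clear green surface labelling, visible as outlines or, on flat cells in widefield, as signal across the cell. Testosterone-pretreated and peptide-pretreated cells should both be much dimmer, close to but probably a little above the unlabelled background. Nuclear staining should look alike in all three, confirming that the dark fields still contain cells.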